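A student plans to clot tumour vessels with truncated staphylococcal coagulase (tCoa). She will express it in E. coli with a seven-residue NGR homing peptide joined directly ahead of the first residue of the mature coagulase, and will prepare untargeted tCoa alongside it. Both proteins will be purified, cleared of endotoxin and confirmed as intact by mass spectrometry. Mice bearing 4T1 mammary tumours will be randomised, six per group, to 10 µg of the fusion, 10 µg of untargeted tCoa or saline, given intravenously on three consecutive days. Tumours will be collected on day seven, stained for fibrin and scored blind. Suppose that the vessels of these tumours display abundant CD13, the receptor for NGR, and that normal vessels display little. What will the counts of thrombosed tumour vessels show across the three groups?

The prediction depends on whether the fusion can still clot blood once it reaches the tumour, so consider what the peptide does besides binding CD13. Coagulase is not a protease. It activates prothrombin by inserting its own N-terminal Ile-Val into the zymogen's activation pocket, where the free amino group forms a salt bridge that organises the active site. Joining NGR ahead of that isoleucine turns the amino group into a peptide bond and adds seven residues where there is no room for them. The fusion may still bind prothrombin, but should lose nearly all its activating ability. Proteolysis could rescue it only by cutting almost exactly at the junction, and nothing in the design provides for that. Mass spectrometry would confirm an intact protein without revealing that it is inactive.

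The control has a related vulnerability. E. coli removes the initiator methionine poorly when isoleucine follows, so directly expressed tCoa may carry an extra residue that weakens it. The measured mass will show this. Even correctly processed tCoa has no means of concentrating on tumour endothelium, so it is unlikely to cause much selective thrombosis at this dose.

Background fibrin also matters, because 4T1 tumours are leaky and often necrotic. This will give some staining in every group, but it should not create a treatment difference if only intraluminal thrombi are counted.

I expect low, similar counts in all three groups, with the fusion no better than saline despite abundant CD13. Any small excess is more likely with untargeted tCoa, if its N-terminus is native. That result would reflect an inactivated construct and say little about NGR targeting. Before using mice, she should move the peptide to the C-terminus, preserve the native N-terminus, and check both CD13 binding and clotting activity. The clotting test should use mouse plasma, since coagulase potency varies considerably between species.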